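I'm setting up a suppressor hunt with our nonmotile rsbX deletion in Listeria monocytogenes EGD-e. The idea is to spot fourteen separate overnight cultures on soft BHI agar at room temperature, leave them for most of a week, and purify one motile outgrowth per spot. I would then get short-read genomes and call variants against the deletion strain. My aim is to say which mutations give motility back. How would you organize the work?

Put several independent wild-type colonies through the same selection, and pick their edges exactly as you pick the escapers. In EGD-e, soft agar yields mutations in the flagellar switch gene fliM in both backgrounds. Comparing escapers only with their parent and counting hits therefore favors a gene that mutates even when rsbX is intact. Wild type that has never been on the plates cannot show you this.

Next, sequence the wild-type edge isolates, your independent escapers and both parents. For a quick first look, you can amplify and sequence just fliM from the controls.

Compare the two backgrounds gene by gene, since their substitutions need not match. New mutations in the controls show that a gene's recurrence does not depend on the deletion. An absence of hits favors a mutant-specific role, though only weakly if you have few controls.

Then arrange the escapers' changes by pathway, checking read coverage so that you include large deletions. Expect SigB-pathway lesions scattered across several genes, each of which looks unimpressive in a tally. These are probably the suppressors, lowering the excess SigB activity caused by losing rsbX. Rank fliM below them, but keep it in the analysis, because a true suppressor can benefit wild type too. Its mutations probably reflect adaptation to the assay. They may just improve spreading, or they may also work with the SigB lesions to allow escape.

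Finally, build three strains from the unselected deletion: one with a SigB-pathway allele, one with a fliM allele, and one with both. Put the fliM allele into wild type as well. Spot them beside both parents and score within the first day, because the deletion, spotted from an overnight culture, stays nonmotile for only about that long.

If one allele restores motility alone in that window, call it a suppressor. If only the combination does, credit the pair.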